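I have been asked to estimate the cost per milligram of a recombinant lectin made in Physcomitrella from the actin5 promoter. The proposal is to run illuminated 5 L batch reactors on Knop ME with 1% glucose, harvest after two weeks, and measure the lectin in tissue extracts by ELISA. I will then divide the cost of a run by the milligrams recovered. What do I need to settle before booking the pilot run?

My milligrams will come from harvested mass multiplied by product per gram and by the fraction recovered, so the culture conditions set my denominator. Glucose looks like a cheap way to buy mass. Yet in at least one actin5 moss line, two weeks in lit flasks with 1% glucose leaves roughly a fifteenth as much measurable product per gram, with no detectable extra growth. If our reactors behave similarly, I would be pricing a needlessly expensive process. I don't know that they will, but sugar-free Knop ME is the sensible starting point.

Next comes the auxin NAA. Given at 10 µM on day 3, it roughly doubles that line's total product in batch reactors. I mustn't budget on the threefold gain per gram, because peak biomass drops by about 40%. Two weeks also looks too long, since reactor product peaks around days 7 to 9 and then falls.

I will book illuminated, sugar-free pilots with and without day 3 NAA, sample through the peak, and cost each on the total milligrams recoverable on its best day.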